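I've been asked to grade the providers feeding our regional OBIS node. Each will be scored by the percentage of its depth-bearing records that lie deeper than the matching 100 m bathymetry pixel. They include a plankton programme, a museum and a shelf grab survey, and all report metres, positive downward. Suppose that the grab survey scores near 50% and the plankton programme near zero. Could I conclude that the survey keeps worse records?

Mixed units or signs would be the first suspect, but everyone uses the same convention. My difficulty is that the contestants start at different distances from the pass mark. Anything whose true value is at a threshold can fail on a tiny error, while something far from it passes despite a large one. Failure rates then reflect that distance as well as care.

A grab is on the seabed, whereas a plankton net may have a hundred metres beneath it. Small discrepancies, including the grid's own, would probably reject many grab stations, each with a long species list. I could end up reprimanding a careful provider for sampling the bottom.

So I couldn't draw that conclusion. Pixel screening can reject about half of the depth-bearing records in a shelf-heavy compilation, and rejection doesn't prove them wrong. That rate isn't seen everywhere, so I'll measure ours on a random sample.

Each provider will get two separate figures. One will count records listed deeper than 500 m but located on the shallow side of that contour, a gross error that I'd expect in well under 1%. The other will count pixel flags, by station as well as by record, at several tolerances based on stated depth accuracy. Small excesses would suggest a resolution mismatch, while large or constant ones would justify a metadata query. I won't delete records or rank providers on the flags alone.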